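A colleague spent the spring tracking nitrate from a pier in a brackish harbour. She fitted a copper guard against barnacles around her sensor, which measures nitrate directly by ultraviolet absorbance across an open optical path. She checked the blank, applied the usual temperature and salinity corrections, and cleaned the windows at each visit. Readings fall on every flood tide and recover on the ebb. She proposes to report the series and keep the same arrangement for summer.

Her plan is sound. Copper at an intake causes low nitrate readings in analysers that use Griess reagent, apparently because Cu(I) destroys the diazonium intermediate needed for colour. Her sensor measures light absorbed by nitrate itself, so there is no such intermediate to lose and no reason to remove the guard. The fall on each flood tide is what we expect when seawater dilutes nitrate-rich river water. She should report the series and redeploy, keeping the optical path clear and continuing routine blanks and occasional bottle checks.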